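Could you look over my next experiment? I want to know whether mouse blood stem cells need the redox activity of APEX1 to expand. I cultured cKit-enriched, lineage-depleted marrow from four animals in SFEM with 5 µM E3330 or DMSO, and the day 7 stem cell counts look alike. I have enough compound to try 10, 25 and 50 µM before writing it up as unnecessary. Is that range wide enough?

Repeat your present dose in albumin-free polyvinyl alcohol (PVA) medium before going any higher. APEX1 redox activity supports basal interferon-response gene expression. SFEM contains albumin and encourages differentiation and inflammatory cytokine release, which may stand in for that signal, so even your top dose could miss a real requirement.

Prepare F-12 with 0.1% PVA, insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO. Give every animal four arms, covering DMSO and E3330 in each medium, and replenish the drug at each feed. Use 2 µM APX2009 for confirmation. Plan enough replicates to detect a loss of about half.

Record absolute Lin−Sca-1+cKit+CD150+CD48− numbers on days 3 and 7. Within each animal, subtract the log drug-to-DMSO ratio in SFEM from that in PVA. Differences reliably below zero show that the effect depends on the medium.

The reason for that dependence is less certain, because albumin might also bind E3330. Measure free drug or target engagement to check. Name the medium in your conclusion, and transplant before claiming anything about function.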